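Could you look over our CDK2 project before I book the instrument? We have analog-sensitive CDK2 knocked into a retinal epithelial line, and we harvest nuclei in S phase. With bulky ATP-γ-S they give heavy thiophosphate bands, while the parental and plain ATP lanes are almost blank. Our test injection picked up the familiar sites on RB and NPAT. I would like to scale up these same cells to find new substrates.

The standard route is to label the knock-in directly, and its weakness is that an inhibitable kinase may still produce too little label for mapping. Faint bands or missing benchmark substrates would call for expressing more CDK2-AS and checking cyclin binding.

You have heavy, specific bands and have recovered RB and NPAT, so go ahead with these cells. Raising CDK2 would invite nonphysiological targets. Run at least two replicates with both controls, keep sites common to all replicates and absent from the controls, and validate your favorites by cellular inhibition and with purified enzyme.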